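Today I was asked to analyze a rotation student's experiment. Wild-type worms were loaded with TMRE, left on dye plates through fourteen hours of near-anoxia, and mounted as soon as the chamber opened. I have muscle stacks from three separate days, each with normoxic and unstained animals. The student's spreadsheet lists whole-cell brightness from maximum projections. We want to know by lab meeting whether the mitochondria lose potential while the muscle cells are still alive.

I need to think about what holds the dye after fourteen hours without oxygen. Mitochondrial protein aggregates form well before cells die, with no transgene required, and TMRE stains them as puncta. Projections favor those bright spots, so the spreadsheet could overstate potential in exactly the group where we expect it to fall.

I will return to the raw slices that are in focus, subtract the unstained background and outline mitochondria loosely. The essential step is to find compact spots brighter than the neighboring tubule, pad them by about one resolution width and cut them out. I will tune detection on blinded manual marks and lock it for both conditions. The median of what remains, divided by that day's normoxic value, becomes each worm's potential estimate. Spot counts and excluded area get their own plots.

Nobody has measured how large this bias is, so I will show the answer both with and without the spots. I will also request an FCCP control, plus an aggregate reporter strain to check that I am not discarding polarized fragments.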